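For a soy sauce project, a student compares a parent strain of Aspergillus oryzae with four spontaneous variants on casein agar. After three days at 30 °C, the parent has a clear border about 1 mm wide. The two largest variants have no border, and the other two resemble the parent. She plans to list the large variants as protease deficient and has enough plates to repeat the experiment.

**Question 1. Do these plates support her conclusion, and would reading them on day 2 settle it?**

They do not support it. A. oryzae can grow over digested agar as quickly as the clearing appears, so the fastest spreaders may show no border despite ample secretion. Reading on day 2 may not help, since younger colonies have released little enzyme and there may be almost nothing to measure.

**Question 2. How should she run the repeat, and which step makes the difference?**

The decisive step is a week in the cold, which essentially halts the colony while enzyme already in the agar continues to diffuse and digest casein.

She should place about 1,000 conidia per spot on replicate plates poured to one depth. The nitrogen source should be identical throughout, without nitrate, since she is looking for weak producers. After 3 days at 30 °C, she traces each colony edge and takes photographs. She then keeps every plate at 4 °C for 7 days, protected from drying. On day 10, she floods the plates with 0.4 M trichloroacetic acid to precipitate intact casein and end the assay. She measures colony diameter C and outer clearing diameter H, and reports them alongside the halo width, (H − C)/2.

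**Question 3. What must she check before trusting the outcome?**

The schedule has had little testing and may not resolve small differences. Photographs of pilot plates during refrigeration should show stationary colonies, clearing beyond a known producer, and no change in uninoculated agar. Strains that keep spreading are unsuitable. If free agar is scarce, she should shorten the warm phase and apply the same schedule to all five strains.

A weak producer may clear skim milk yet fail on pure casein, so no halo does not mean no protease. Cold development may also favor mobile or cold-active enzymes, and koji may rank strains differently. She should confirm any deficiency in supernatants at the pH and temperature of interest.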